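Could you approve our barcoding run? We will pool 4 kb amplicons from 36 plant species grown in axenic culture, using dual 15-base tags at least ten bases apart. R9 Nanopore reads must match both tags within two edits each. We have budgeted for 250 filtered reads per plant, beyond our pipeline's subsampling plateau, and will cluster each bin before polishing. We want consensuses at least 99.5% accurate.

Co-amplified fungi would be most people's concern, but axenic plants have no fungal residents to contribute.

What I look at is the use of inexact labels to divide a mixture. If the tolerance is wide enough to confuse sources, each group inherits consistent differences that averaging may fail to erase. With tags like yours, four edits can push consensus error to about 2%, probably by mixing taxa, and that would miss your target badly.

You allow only two edits, however, and require both tags. That is the strict setting at which this design works, with typical errors of 0.1–0.2%. Your depth comes from sequencing, and exceeds both the usual goal of 100 reads and your own plateau. The plan is ready, so demultiplex, cluster and polish as written.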